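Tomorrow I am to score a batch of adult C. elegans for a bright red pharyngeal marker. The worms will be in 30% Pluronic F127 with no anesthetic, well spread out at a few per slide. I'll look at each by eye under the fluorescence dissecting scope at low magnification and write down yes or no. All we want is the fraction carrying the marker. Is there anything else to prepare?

Adults can crawl even after this gel sets, at something like 100 µm every five seconds, so I should expect them to wander. That would matter if I were resolving fine structures or aligning confocal slices. For that work I would flatten them in the gel with 30 µm spacers, which nearly stills the body while the nose keeps moving.

But my readout is whether a bright marker is present, judged by eye in a wide field. An adult is about a millimeter long, so it will move around a tenth of its length during a five-second look. A glowing pharynx will be just as obvious after that, and a dark one will still be dark. Compression would not change a single call.

Labs don't all find the same degree of hold from the gel, so I'll watch the first slide briefly to confirm that I can keep track of individuals. Then I'll score each worm once and divide the positives by the total. Plain gel suits this job, and I'm leaving the spacers out.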